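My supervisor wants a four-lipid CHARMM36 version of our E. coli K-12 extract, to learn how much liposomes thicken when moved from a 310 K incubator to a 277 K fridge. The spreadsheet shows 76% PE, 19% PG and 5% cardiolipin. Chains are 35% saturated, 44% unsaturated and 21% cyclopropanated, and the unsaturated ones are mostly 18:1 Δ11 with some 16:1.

Copying the most abundant lipids is tempting, but some of the thickening might then be my own artefact. Palmitoyl on every sn-1 would raise saturation to half, and losing minor chains would tighten packing further.

Those need separate remedies. For the lost variety, I'll make every unsaturated tail oleoyl, since its Δ9 bend is more central and more disruptive than native Δ11. For saturation, I'll allow lipids with no straight tail.

That suggests 64% POPE, 12% dioleoyl PE, 19% PG bearing two cy17:0 cis-9,10 chains, and 5% cardiolipin bearing two palmitoyls, one oleoyl and one cy17:0. A hundred lipids then hold 210 chains: 74 saturated, 93 unsaturated and 43 cyclopropanated. Each share is within a point of the spreadsheet.

The swap hasn't worked consistently for everyone, so I'll also run the complete mixture at four temperatures, with microsecond repeats at 277 K. I want matching values and slopes for area, thickness and trans fraction, without an extra bend near the bottom. Experimental thickness is probably too imprecise to settle this.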